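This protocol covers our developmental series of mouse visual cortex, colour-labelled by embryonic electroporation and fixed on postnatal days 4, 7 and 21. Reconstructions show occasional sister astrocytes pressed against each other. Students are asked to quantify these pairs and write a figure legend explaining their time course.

1. Calculate 100 × paired cells / labelled astrocytes per mouse. Use one nuclear diameter (about 6 µm in three dimensions) throughout, because the cutoff changes the answer.
2. Expect roughly 20% at every age. Division almost stops by day 21, but sisters also separate less, so pairs stay common.
3. Describe pairing as spatial arrangement, because neighbours may have divided long ago.
4. Measure proliferation with EdU or Ki67. Persistence rests on limited fixed-tissue evidence, so confirm that your pairs remain while these signals fall.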